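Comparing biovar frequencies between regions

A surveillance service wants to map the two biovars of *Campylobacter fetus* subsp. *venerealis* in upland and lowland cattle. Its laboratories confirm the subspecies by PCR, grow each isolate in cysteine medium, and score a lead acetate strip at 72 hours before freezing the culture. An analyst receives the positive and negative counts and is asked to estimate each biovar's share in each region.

A map drawn directly from these counts would overstate biovar venerealis. Approximately one-fifth of intermedius isolates produce H₂S too slowly to be detected at 72 hours, so even a region containing only intermedius would appear to have both biovars.

The negatives must be resolved before shares are calculated. Revive them and repeat the test for five days at 37 °C in a sealed microaerobic container, with an uninoculated control. Read at 72 hours and again at the end, counting any blackening as intermedius. This recovers most missed isolates. Classify the remainder by L-cysteine transporter PCR, which yields 714 bp for intermedius and 310 bp for venerealis. The PCR may also replace the repeat incubation.

The correction differs between regions. Barring false positives, the fraction of negatives that are really intermedius is pm/(pm + 1 − p), where p is the local intermedius share and m is the miss rate. Where intermedius strongly predominates, this can be half or more. Because the five-day reading has had little validation, estimate both inputs from local readings paired with PCR.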